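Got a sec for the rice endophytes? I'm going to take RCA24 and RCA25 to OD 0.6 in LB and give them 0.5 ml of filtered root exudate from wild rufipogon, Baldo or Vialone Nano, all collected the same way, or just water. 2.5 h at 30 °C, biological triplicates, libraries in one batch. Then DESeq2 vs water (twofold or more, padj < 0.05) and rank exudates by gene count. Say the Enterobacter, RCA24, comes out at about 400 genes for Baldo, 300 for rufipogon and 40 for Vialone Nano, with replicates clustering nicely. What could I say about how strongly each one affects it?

On its face, RCA24 responds broadly to Baldo and rufipogon and only slightly to Vialone Nano. What could undo that is that gene counts reflect statistical power as well as biology, so a noisy or poorly sequenced group can give a short list despite a substantial response. Here, though, you have equal replication, a shared water control, one library batch and replicates that cluster well. A power difference large enough to turn 300 or 400 genes into 40 is unlikely. The gap between 400 and 300 deserves less weight, since a small shift can carry many genes across a twofold cutoff.

So the reading holds. You could say that, for exudates collected this way and applied for 2.5 h, Baldo and rufipogon trigger much broader transcriptional responses in RCA24 than Vialone Nano does, changing about ten and seven to eight times as many genes, respectively. Baldo ranks first by count, rufipogon is fairly close behind, and Vialone Nano is clearly the weakest.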